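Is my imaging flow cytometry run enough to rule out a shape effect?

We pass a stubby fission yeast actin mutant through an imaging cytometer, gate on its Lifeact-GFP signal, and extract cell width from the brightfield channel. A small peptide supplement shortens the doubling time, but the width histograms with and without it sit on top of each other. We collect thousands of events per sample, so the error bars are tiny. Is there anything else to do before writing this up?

You need cells without Lifeact. It changes actin dynamics and can partly restore a mutant's shape, so there may be little left for the peptide to fix. Measuring in brightfield does not remove that influence, and more events only make a biased estimate more precise.

1. Start with untagged cells, gating all samples on brightfield features and focus instead of GFP. Stain with calcofluor and record width at the septum, septum curvature, septum number and intensity separately, using a microscope where resolution requires it. Confirm the growth benefit in these same cultures.

2. Run all eight combinations of wild type or mutant, tagged or untagged, and supplemented or plain. If untreated mutants look more normal when tagged, the reporter suppresses the defect. Doubling times cannot tell you this, and leftover actin defects do not exclude it.

3. For each independent replicate, calculate R = untreated width − treated width, then M = R(untagged) − R(tagged). Report mean M ± t × s/√n, where s is the standard deviation of M, n counts biological replicates, and t has n − 1 degrees of freedom. If baseline or response shifts, trust untagged cells and view actin with phalloidin.

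4. Delete a peptidase that degrades the supplement and measure growth over twofold dilutions. Needing more peptide implicates breakdown products, while stronger rescue implicates the intact molecule. No change settles nothing, since other enzymes may suffice.

5. Repeat the cytometry in that background at an effective dose, as an effect may appear only there. Include untreated double mutants, because the deletion itself can improve shape.

6. Separately, feed the breakdown products and delete the importer. Intact peptide acting inside cells predicts poor rescue by the products and none without import.

Masking has only been described qualitatively in one mutant, so yours may differ. If clearly defective untagged cells grow better without improving structurally, Lifeact does not explain your result.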